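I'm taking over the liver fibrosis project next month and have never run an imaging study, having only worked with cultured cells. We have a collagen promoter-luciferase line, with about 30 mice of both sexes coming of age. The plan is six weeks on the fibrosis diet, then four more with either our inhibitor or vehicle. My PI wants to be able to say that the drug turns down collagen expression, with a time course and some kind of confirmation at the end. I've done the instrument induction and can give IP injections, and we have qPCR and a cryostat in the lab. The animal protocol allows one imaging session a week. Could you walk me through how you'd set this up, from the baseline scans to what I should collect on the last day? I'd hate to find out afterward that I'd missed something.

I'd image weekly, compare each mouse with its own pretreatment signal, and confirm with endogenous collagen mRNA and histology.

1. Practice on two or three mice. Give 150 mg/kg luciferin IP and image under isoflurane every few minutes for 30 minutes to find the plateau.
2. Keep about six on normal chow, leaving twelve per treatment arm.
3. Take a baseline before the diet. Shave the upper abdomen consistently the day before scans, since fur blocks light and injured skin expresses collagen.
4. Image supine on a warm stage, with fixed timing and no saturated pixels. Record weight and photons per second in a fixed liver region, using frozen single-use aliquots from one luciferin lot.
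5. At week six, randomize by sex and signal, spreading treatments across cages. Continue the diet, and code the groups.
6. On the last day, scan, collect serum for ALT and AST, and promptly image and weigh the liver to confirm the signal's source.
7. From consistent lobes, snap-freeze pieces for qPCR (Col1a1, Col3a1, Acta2, Timp1 and validated references) and hydroxyproline. Fix another for picrosirius red, and embed one in OCT.

Analyze log signal with a mixed model including sex. Before starting, test the inhibitor against purified luciferase, because direct inhibition would mimic success. Collagen protein turns over slowly, so mRNA may fall before staining does.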